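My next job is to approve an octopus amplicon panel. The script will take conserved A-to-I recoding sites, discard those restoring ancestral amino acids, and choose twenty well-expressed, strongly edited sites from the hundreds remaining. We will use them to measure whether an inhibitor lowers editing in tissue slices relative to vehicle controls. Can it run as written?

The ancestry filter makes me pause. Sorting by history misleads when both explanations under test predict that history. Restoration shows that G was once tolerated, as adaptation and compensation each require, so this script may well discard adaptive sites. For a claim about fitness, I would keep them, bound the number preferring G if editability were valueless, and count the implied substitutions. With labs divided on coleoid replacement rates, I'd also check species sampling and the ancestral editing rule.

But we are measuring inhibition at the same positions in treated and control slices. A site can report reduced editing whether or not that editing ever helped an octopus, and we have far more candidates than we need. Losing adaptive ones doesn't undermine that comparison. I'll approve the script unchanged and order primers for the twenty sites.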